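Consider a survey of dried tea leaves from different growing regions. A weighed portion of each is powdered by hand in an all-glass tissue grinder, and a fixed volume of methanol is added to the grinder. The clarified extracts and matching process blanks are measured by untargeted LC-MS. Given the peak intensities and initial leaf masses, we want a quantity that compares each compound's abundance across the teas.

Let a compound have concentration c in the leaf, and let m be the mass extracted. At fixed volumes and within the linear range, its intensity is approximately I = k × s × c × m + b. Here k combines recovery and instrument response, s is the fraction of signal surviving ion suppression, and b is background.

A blank estimates b but does not measure s. This matters when steel beads abrade a plastic tube and solvent then leaches the damaged wall, since b rises and s can fall. In that case, one moves the powder to a clean tube while dry and takes m to be the mass moved.

Here the grinding surfaces are glass, so there is no abraded plastic to alter either term. Moving the powder would merely reduce m. Extraction in the grinder is therefore sound, and m equals the initial leaf mass.

Retain features with I ≥ 3b. Where background is small, I/m ≈ k × s × c. Provided recovery and suppression are similar across teas, intensity divided by initial mass gives the comparison we want.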